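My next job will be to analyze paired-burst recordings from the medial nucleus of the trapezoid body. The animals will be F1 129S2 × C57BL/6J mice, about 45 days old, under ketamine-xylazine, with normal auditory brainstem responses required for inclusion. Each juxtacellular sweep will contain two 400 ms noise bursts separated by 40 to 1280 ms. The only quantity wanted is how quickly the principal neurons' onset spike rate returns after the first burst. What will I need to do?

These hybrids would be a poor choice if I had to measure recovery of synaptic strength. Their calyces fire fast in silence and their EPSPs shrink very little during sound, which leaves almost nothing to fit.

But my endpoint is spike rate. The response to a second burst is reduced after a first one, with adaptation already present in the auditory nerve, and it recovers as the gap lengthens. I can measure that without any decline in the calyx EPSP. The planned mice and the ordinary spike analysis suit the question.

First, I'll detect postsynaptic spikes and align their times to the onset of each burst, keeping the sweeps grouped by gap.

Second, I'll build peristimulus time histograms for each cell. I'll choose a short onset window that allows for the cell's response latency, and use that same window for both bursts at every gap.

Third, I'll average the onset rate over repeats and calculate R, the second burst's onset rate divided by the first burst's. Averaging before dividing avoids unstable ratios from single sweeps with few spikes. A value of one means that the response has fully returned.

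Fourth, I'll plot R against the silent gap t, measured from the end of the first burst to the start of the second. I'll fit R(t) = 1 − A × exp(−t/τ), where A is the initial shortfall and τ is the recovery time constant.

Finally, I'll summarize τ across cells, accounting for cells that come from the same mouse, and show the fitted curves with the measured points.

I'll tell the group to go ahead with the hybrids, and I'll report the result as the recovery time of onset firing.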